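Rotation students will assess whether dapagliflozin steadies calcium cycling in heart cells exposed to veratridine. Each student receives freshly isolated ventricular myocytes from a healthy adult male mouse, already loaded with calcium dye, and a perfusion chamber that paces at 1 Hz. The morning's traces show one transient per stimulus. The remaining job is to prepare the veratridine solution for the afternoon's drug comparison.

1. Try 20 nmol/L first, because this can trigger extra transients within minutes. Sodium entering on every beat probably magnifies the effect by driving calcium loading.

2. Avoid dosing from channel potency, which can overstate the requirement at least a hundredfold and leave cells irreversibly overloaded.

3. Count peaks between logged stimuli in unbroken recordings, since this lightly tested starting dose needs local confirmation.

4. Dilute further if cells head toward hypercontracture, and make small increases if they remain regular. Testing rescue requires persistent events in cells that survive every treatment.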